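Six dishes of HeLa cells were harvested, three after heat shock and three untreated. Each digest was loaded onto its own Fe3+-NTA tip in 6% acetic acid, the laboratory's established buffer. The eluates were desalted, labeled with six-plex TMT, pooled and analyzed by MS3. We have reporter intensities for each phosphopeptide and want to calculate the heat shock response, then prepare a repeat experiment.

Each reporter intensity is proportional to starting amount multiplied by recovery. Recovery depends on the peptide's state when it meets the resin. Phosphopeptides already carrying TMT can escape Fe3+-NTA in 6% acetic acid, which calls for loading in 0.5% and measuring recovery with labeled material. Here, however, the tags were attached after elution, so they cannot have affected binding. With comparable recovery across tips, that factor cancels, and intensity ratios estimate abundance ratios. Normalize the channels, divide the heated mean by the untreated mean, and repeat the experiment with the established buffer.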